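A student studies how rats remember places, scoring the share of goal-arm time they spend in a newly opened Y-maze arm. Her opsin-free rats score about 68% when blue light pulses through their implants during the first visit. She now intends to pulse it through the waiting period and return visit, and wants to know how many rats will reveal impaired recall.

What would a quick estimate from 68% get wrong?

It assumes that controls keep their preference. In mice, delay-and-test light can reduce opsin-free animals to about 50%, even when sample-phase light is harmless.

Why might extra rats not help?

If controls are already at chance, stimulation has no preference left to remove.

What should she do first?

She should assume 50–55%, pilot opsin-free rats under the new timing, and calculate numbers from that pilot only if it clearly beats chance. The mouse evidence is slim, and rats may differ.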